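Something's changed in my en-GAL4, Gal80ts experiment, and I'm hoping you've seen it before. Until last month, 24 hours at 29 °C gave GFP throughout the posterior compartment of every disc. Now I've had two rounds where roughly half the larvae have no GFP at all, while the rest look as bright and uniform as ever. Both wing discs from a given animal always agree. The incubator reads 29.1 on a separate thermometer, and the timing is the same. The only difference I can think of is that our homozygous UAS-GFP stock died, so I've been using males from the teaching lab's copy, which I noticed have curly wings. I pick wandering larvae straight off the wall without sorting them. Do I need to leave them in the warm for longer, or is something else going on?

Longer in the warm won't help, because the curly wings almost certainly mean those males are UAS-GFP over the CyO balancer. Half their offspring inherit CyO instead of the reporter, and you can't score Curly in larvae. That fits your all-or-none result, and the bright half shows that induction is working.

Look through the teaching stock for straight-winged males, which should be homozygous if the balancer is floating. Cross a few individually to your driver virgins, and keep a homozygous stock going with straight-winged virgins. Score flies raised at 25 °C, since the curl can be weak at 18 °C. If every fly is curly, the chromosome probably carries a lethal, so order a fresh homozygous line or rebalance over a Tubby-marked CyO that you can see in larvae.

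Meanwhile, set up twice as many crosses and pick GFP-positive larvae under a fluorescence dissecting scope after the usual 24 hours. The engrailed stripes show through the cuticle. To confirm the explanation, let some sorted larvae grow up: provided your driver stock has no CyO, the dark ones should be curly and the green ones straight-winged.

The bright discs from your last two rounds should be usable, but check that the teaching stock carries the same insertion as your old one before pooling intensity measurements.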